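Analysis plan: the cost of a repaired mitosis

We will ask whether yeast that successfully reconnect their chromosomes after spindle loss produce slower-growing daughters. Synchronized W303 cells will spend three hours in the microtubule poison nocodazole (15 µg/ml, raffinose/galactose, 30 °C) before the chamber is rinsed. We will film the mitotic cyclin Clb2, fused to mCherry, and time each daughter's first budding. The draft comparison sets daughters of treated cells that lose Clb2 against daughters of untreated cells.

Eligibility matters most to this comparison, and it will depend on the checkpoint protein Mad2 as well as Clb2. In W303 washed under these conditions, more than half of the cells that destroy all their Clb2 start with Mad2 still in foci, which normally signal unattached chromosomes. Cyclin loss establishes only that APC/C, the enzyme triggering its destruction, is active. The draft could therefore blame successful repair for slow growth in daughters whose mothers never completed it.

**Acquisition.** Cells will carry both Mad2-GFP and Clb2-mCherry. Treated and untreated chambers will be filmed from G1 through washout, division and daughter budding. Each Mad2 stack will contain 11 planes at 0.3 µm spacing.

**Onset.** We will smooth each background-subtracted Clb2 trace and mark the beginning of its sustained fall. Cells that stay arrested or lose only part of the signal will be tallied separately.

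**Spot measurement.** Mad2 stacks will be deconvolved, maximum-projected and passed through a Laplacian-of-Gaussian filter to enhance spots. The highest filtered value within a cell will be its score for that frame.

**Classification.** A mother will be positive if her score at onset exceeds 1.1 times her highest score in the first 20 minutes, during G1. We will repeat the assignment with adjacent frames and slightly different multipliers.

**Quality control.** Some spots might outlast attachment or have nothing to do with it. If untreated cells score positive, or minor scoring changes reverse the conclusion, we will recalibrate or label the kinetochores, where chromosomes attach to the spindle.

**Segregation.** If foci commonly persist at onset only in treated cells, we will follow a fluorescently marked chromosome to measure missegregation in each class. If foci form during arrest but consistently clear before onset, Clb2 will serve as the recovery marker for our protocol.

**Primary comparison.** We will compare untreated daughters with daughters of full degraders whose foci cleared before onset. Daughters of positive mothers will be reported as their own group.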